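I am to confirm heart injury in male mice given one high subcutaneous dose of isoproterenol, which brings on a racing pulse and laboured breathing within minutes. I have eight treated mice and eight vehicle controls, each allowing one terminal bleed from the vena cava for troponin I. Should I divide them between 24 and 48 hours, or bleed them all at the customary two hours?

Most people would worry about troponin released by the needle, but a vena cava bleed leaves the heart untouched.

What gives me pause is judging a triggered process from one moment, since a signal can come and go unobserved. When illness follows a dose by days, troponin can be high in healthy-looking mice and normal in sick ones, probably because leakage subsides, and routine histology can miss the lasting damage. Labs disagree about how long that rise lasts, so in such a model I would check both 24 and 48 hours.

But that trap needs a quiet stretch between dose and illness, and these mice have none. Isoproterenol injures heart muscle quickly, and troponin rises within the first few hours. Drugs like this are the reason for the customary window of one to three hours. I will bleed both groups at two hours.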